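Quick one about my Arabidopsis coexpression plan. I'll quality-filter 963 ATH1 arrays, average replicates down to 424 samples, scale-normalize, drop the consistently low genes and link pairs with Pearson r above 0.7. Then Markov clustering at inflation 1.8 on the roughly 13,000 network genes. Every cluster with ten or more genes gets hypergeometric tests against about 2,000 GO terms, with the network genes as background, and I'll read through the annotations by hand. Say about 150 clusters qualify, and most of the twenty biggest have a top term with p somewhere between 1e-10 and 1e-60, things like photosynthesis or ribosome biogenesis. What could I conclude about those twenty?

With that much searching, could arbitrary gene groups score as well? You're running about 150 × 2,000, or 300,000 tests, so the best chance p-value across the whole search would be roughly a few in a million. Even your weakest value, 1e-10, becomes 3e-5 after Bonferroni correction, which remains valid with overlapping GO terms. Your background accounts for which genes entered the network, and the clustering never saw the annotations. Chance comes nowhere close.

You can conclude that most of the twenty are functionally coherent coexpression modules. Name those for their leading processes, such as photosynthesis or ribosome biogenesis, and treat their unannotated members as good candidates for related roles.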